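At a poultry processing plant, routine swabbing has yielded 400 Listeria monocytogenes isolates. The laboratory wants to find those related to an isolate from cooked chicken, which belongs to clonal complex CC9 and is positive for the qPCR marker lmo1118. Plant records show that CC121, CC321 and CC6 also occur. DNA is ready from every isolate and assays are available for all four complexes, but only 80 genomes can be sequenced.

As a resident clone multiplies, one deletion can remove lmo1118 while leaving the rest of the genome almost unchanged. The chicken isolate can therefore have close relatives that test negative. It follows that the negatives mix other complexes with possible matches, and discarding them loses both.

Other complexes carry their own markers, which a CC9 isolate does not gain through deletion. Testing negatives for those markers, commonest complex first, and removing clear positives thus concentrates the hidden CC9 in a smaller remainder.

A false assignment would undo this. Using known positives and negatives at similar DNA input, place each cycle threshold cutoff just above the early true positives, and keep intermediate results in the remainder.

Confirm the remainder's species and sequence it, along with marker positives across sites and dates and a few exclusions. Genome-wide distance determines the matches.

If U isolates remain and a fraction f of those sequenced are CC9, about Uf were hidden. With P marker positives, the missed share is Uf/(P + Uf). Calculate it locally, because little is known about how widespread heavy loss is.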